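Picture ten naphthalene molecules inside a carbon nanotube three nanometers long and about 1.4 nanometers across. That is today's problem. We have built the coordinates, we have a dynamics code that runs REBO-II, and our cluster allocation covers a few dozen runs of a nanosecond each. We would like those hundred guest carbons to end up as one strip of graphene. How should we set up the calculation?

Your first thought is to heat it. But the hydrogens stay put, blocking new carbon bonds, and above 3000 K you start losing the tube. Your second thought is to knock an electronvolt or more off the C–H bond. Now ask yourselves what keeps a ribbon flat. It is the hydrogen along its edges! Strip that away and you invite cages and little inner tubes. We want a bond of roughly 3.7 to 4.0 eV, down from 4.53.

So find the C–H attractive term, B·exp(−βr), and change one number. Take β from 1.4344 to 1.54 inverse angstroms, which gives about 3.8 eV. Never delete the freed hydrogen, because the edges need it back.

Would you rather change something else? Then first put your C–H parameters into V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) and find the well depth. An innocent twenty percent off B drops you to about 3.2 eV, far too low.

Make the host a flexible, periodic (18,0) tube. Our molecules supply the right loading, about 33 carbons per nanometer. Couple wall and guest carbons through Lennard-Jones terms, with epsilon 0.00284 eV and sigma 3.4 angstroms. Use NVT, a 0.1 femtosecond step and 0.01 picosecond damping. Climb at 100 kelvin per picosecond to 3000, stay for a nanosecond, then minimize.

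Do that at every hundredth from β = 1.50 to 1.57, because only a couple of values may work. Each time, count hexagons, and, since cages have those too, average the guest atoms' distances from their best-fit plane. You want plenty of hexagons, about 0.6 to 0.8 angstroms, and around thirty hydrogens bound to our hundred carbons. Then look at the thing. If you see hydrogen-rich scraps, go up in β. If you see bare, curling carbon, come down. If nothing fuses, try a run without hydrogen, where fusion would tell you that C–H chemistry was the holdup.

We don't know how much packing matters, so repack and repeat. Scan again whenever diameter, loading, temperature or duration changes. And remember that we tuned toward a known answer without catalysts. We haven't learned real rates, mechanisms or which product nature prefers.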